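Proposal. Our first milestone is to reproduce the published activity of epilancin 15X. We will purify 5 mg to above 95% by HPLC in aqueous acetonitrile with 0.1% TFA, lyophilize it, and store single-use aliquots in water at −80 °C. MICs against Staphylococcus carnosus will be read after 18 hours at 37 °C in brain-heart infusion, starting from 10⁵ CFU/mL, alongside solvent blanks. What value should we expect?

Review. You are comparing a polycation with a literature standard on the strength of its chromatographic purity. That figure says nothing about the ions that the purification leaves paired with it, so two equally pure samples can be different materials in an assay. Blanks offer limited reassurance, because they show what an additive does to cells without showing what it does to the test compound.

The benchmark for your conditions, about 0.16 µM, belongs to peptide exchanged into the chloride form. Yours will carry trifluoroacetate. Expect normal growth in the blanks and an MIC markedly above the benchmark. I cannot give you a factor, since neither the size of the effect nor its mechanism is established. You might easily conclude that your batch or your indicator strain was faulty.

Residual trifluoroacetate masks this peptide's potency even when there is too little to act on bacteria, so write its removal into the milestone. Take up the 5 mg in about 15 mL of 2 mM HCl, freeze it in liquid nitrogen and lyophilize to dryness. Carry out at least three such cycles. Confirm the intact mass, and check removal separately by fluorine NMR or ion chromatography. Only then should you dissolve the batch in water, measure its concentration and freeze the aliquots.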